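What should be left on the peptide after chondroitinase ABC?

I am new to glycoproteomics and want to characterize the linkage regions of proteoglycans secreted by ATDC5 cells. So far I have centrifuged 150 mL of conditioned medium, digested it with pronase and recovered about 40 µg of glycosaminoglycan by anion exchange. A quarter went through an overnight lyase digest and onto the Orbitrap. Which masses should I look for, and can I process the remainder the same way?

Treat the remainder with a nuclease before the lyase, and search your existing run for several remnant lengths. A finished digest leaves an unsaturated hexasaccharide, but anion exchange brings along DNA and RNA from the medium. These can slow chondroitinase until most chains are left one disaccharide short of completion, where a standard search cannot see them.

For the run you have, keep 993.2809 Da and its sulfated forms on serine, and add the octasaccharides at 1372.3924, 1452.3492, 1532.3060 and 1612.2628 Da. Initially, go up to four disaccharides beyond the hexasaccharide, at 379.1115 Da apiece. Each sulfate adds 79.9568 Da, and sialic acid adds 291.0954 Da.

Exchange the rest into 50 mM Tris-HCl, pH 8.0, with 2 mM MgCl2 and 1 mM CaCl2. Incubate it with benzonase at 37 °C for two hours, stop the reaction by heating, wash on an ultrafiltration unit, and then start the chondroitinase.

This effect has not been established across many cell types, so omit benzonase from one aliquot. A shift toward hexasaccharides in the treated sample points to inhibition.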